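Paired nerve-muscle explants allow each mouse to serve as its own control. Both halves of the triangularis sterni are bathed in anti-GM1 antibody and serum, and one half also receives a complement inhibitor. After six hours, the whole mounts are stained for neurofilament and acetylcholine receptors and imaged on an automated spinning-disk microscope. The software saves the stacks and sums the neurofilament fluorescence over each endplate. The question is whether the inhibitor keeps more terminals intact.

Neurofilament can break apart yet stay in place and bind its antibody. Suppose N terminals are continuous, F are fragmented and A are unstained. If fragments retain their brightness, mean signal tracks (N + F) / (N + F + A). Injury that turns N into F leaves this ratio unchanged, making protection invisible. F must therefore leave the numerator, giving percentage normal = 100 × N / (N + F + A).

Confirm that your explants show fragmentation, then blindly classify at least 100 receptor-selected endplates per half and compare percentage normal within mice.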